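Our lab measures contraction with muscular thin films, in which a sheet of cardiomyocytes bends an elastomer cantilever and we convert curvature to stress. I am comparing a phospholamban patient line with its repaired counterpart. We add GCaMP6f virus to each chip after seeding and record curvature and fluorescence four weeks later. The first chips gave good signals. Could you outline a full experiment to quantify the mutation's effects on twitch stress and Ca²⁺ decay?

The essential change is to include chips without GCaMP6f. Four weeks of Ca²⁺ buffering can ease the mutant's disease while slightly weakening repaired cells. Those shifts both narrow the gap, potentially by more than half, however evenly you transduce.

1. Divide each differentiation of both lines into untransduced, empty-vector and sensor groups. Start with eight films per group, spread over separate wells, with equal doses of the two viruses. Repeat over independent batches.

2. Record curvature at matched age, pacing and bath Ca²⁺. For each group, compute R = mean mutant twitch stress / mean repaired twitch stress. Quote 1 − R from untransduced films as the mutation's effect.

3. Check empty-vector against untransduced films for delivery effects. Then compute I = R(sensor) / R(empty vector), which exceeds one when the sensor conceals weakness. Get its confidence interval from the genotype-by-vector interaction on log twitch stress, accounting for batch and shared chips. Keep groups separate unless the interval excludes meaningful distortion.

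4. Examine unnormalized stresses to learn whether the mutant rose, the repaired line fell, or both.

5. Interpret GCaMP traces as coming from possibly rescued cells. Check them against sensor-free cells loaded with Fura-2 just before imaging, which limits the added buffering to a short period. Measure time to 80% decay, since amplitude and decay constant can miss a slow tail.

6. If mutants improve, test parvalbumin as an independent buffer and confirm that it reaches the cytoplasm. Assay BiP transcripts and phosphorylation of AMPK and pyruvate dehydrogenase. These markers can improve without a clear gain in contraction.

Describe your first chips as showing the deficit under sensor expression, which may be a considerable underestimate. The supporting evidence covers just one patient background, so your line could show no bias or an opposite one. Once step 3 rules out a meaningful interaction, you can return to the simpler design.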